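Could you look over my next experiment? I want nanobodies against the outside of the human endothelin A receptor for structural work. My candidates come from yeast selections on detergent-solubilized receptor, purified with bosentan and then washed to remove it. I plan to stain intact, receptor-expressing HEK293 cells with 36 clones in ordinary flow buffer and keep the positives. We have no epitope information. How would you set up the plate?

I would give each clone five conditions: buffer, bosentan itself, two other antagonists such as ambrisentan and macitentan, and endothelin-1. Repeat each on receptor-negative cells.

Some nanobodies selected on nominally empty receptor stain the cell surface only when a particular antagonist is bound, so buffer alone would miss them. This is known for the human angiotensin II type 1 receptor. For yours it is a risk to test, and the gain may be small, especially if you did not enrich for extracellular, agonist-competing clones or the pocket cannot fit both drug and nanobody loop.

Don't replace bosentan with an analog, because one changed functional group can abolish binding. The other antagonists matter because a clone can need a drug it has never met.

Preincubate cells in 50 µL of 10 µM ligand for 30 minutes at 4 °C. Add nanobody to 250 nM in 100 µL final and incubate for an hour. Wash and resuspend with 5 µM ligand, then gate on receptor expression.

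Keep anything specific in any condition, titrate it with and without ligand, and leave the others unassigned.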